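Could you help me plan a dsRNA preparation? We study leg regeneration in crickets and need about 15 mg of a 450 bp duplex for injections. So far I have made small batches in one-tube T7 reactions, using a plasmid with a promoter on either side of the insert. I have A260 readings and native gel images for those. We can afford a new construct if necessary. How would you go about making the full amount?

Order the new construct. Your promoters face each other, so their polymerases probably interfere. Outward-facing promoters with separate target copies should give around three to seven times more duplex from the same volume.

1. Assemble, from left to right, three leftward terminators, the target, a leftward T7 promoter, a spacer of about 225 bp, a rightward T7 promoter, the target again, and three rightward terminators. T7, rrnB T1 and T7 make a suitable terminator set. A longer spacer is unnecessary.

2. Keep the sense sequence on the top strand in both copies. If you flip one, both promoters will make the same strand and you will get no duplex.

3. Build the halves separately if the repeat hinders synthesis, and verify that the final clone retains both.

4. Linearize within the backbone so the terminators stay attached. Cutting at the outer target ends preserves the layout's advantage but gives more apparent multimers.

5. Run a pilot with 250 fmol of template in 20 µL for two hours at 37°C.

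6. Treat with DNase and RNase T1, then purify. The terminators leave unpaired tails of varying length, and their purity benefit depends on this trimming.

7. Calculate dsRNA (µg) = A260 × 46.5 × dilution factor × sample volume (mL). An earlier reading would include unpaired RNA.

8. Estimate the full-length fraction on a native gel. Slower bands suggest multimers, and faster bands may be shorter duplexes.

9. Multiply the mass by that fraction and divide by the pilot reaction volume. Divide your 15 mg by this full-length yield, in mg per mL, to get the production volume.

The evidence comes from few targets under one set of conditions, and longer reactions might shrink the difference. Run your old plasmid beside the pilot, with identical trimming, to check the gain for your sequence.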